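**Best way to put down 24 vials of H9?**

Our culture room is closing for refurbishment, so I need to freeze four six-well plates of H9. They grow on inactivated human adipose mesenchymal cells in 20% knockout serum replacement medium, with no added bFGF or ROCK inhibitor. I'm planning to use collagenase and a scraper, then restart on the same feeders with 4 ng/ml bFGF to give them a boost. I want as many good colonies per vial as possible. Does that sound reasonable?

**Best answer**

I'd change both the harvest and the boost. With your line, feeders and medium, scraped collagenase clumps return fewer colonies than cells frozen singly after Accutase, despite everything we're taught about keeping them together. Nobody has pinned down why. And bFGF works against those thawed single cells: the closer you get to 4 ng/ml, the fewer colonies come up.

Your cultures are already growing without it, so they're ready to use. Get a karyotype and pluripotency markers done before the room closes. Then treat each well with Accutase as the supplier directs until you have a single-cell suspension, and freeze each well in its own vial. That gives you your 24.

When you reopen, have inactivated adipose feeders waiting, and book a second round of marker and chromosome tests for the recovered cells, since a crowded plate doesn't certify quality. You can go back to clumps for everyday splitting. For the restart itself, thaw into your present medium and keep bFGF out of every feed for 12 days.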